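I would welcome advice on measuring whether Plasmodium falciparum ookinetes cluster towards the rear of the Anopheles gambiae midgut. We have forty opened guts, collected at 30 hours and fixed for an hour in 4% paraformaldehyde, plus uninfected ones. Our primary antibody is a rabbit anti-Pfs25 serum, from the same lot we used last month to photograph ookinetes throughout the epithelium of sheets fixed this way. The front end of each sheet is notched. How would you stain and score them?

The useful detail is that this serum lot has already shown ookinetes within sheets given your fixation. Trouble arises with the Pfs25 monoclonal 32F71, which apparently loses recognition after paraformaldehyde and can make infected tissue look empty. That behaviour does not extend to every Pfs25 antibody, and yours demonstrably works, so go ahead with the sheets.

Block, permeabilise and stain exactly as you did last month, with the uninfected guts alongside to show background. Add phalloidin and DAPI to outline the epithelium. Mount each sheet flat, using the notch to orient it, and collect tiled confocal stacks through its full thickness.

Mark each ookinete once, following it through neighbouring planes. Divide the sheet into front, middle and rear thirds, and divide each count by the area scored, excluding tears and folds. This prevents a larger region from appearing enriched simply because it contains more tissue. Compare rear and front densities within each gut, treating the mosquito as the unit of analysis, and confirm the pattern in independent feeds.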